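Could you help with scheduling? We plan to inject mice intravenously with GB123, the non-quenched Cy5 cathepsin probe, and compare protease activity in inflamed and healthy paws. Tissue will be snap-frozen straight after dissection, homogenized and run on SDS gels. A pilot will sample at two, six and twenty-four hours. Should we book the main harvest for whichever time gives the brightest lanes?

Before choosing a time, consider that brightness reflects everything you deliver, whether or not its active part has worked. Delivery components often have effects that get assigned to their payload. In fly larvae, the genetic driver used to express a transgene alters synaptic responses by itself, so a driver-only baseline is essential.

Your payload is the warhead, and the dye and scaffold travel with it. Frozen paws will retain plasma protein, especially when inflamed. You could end up scheduling for peak leakage and calling it peak proteolysis.

I suspect this because, in serum-grown cells, GB123 labels albumin without its warhead. The signal survives SDS-PAGE by an unknown mechanism, giving a strong band near 66 kDa with the inactive amide GB125 as well, but a weak one with quenched GB119. Its size in your tissue needs measuring.

Add mice given an equal dose of GB125 at each pilot time, and include a cathepsin inhibitor pretreatment. Albumin should appear with either probe and resist inhibition. Book the harvest for when the inhibitor-sensitive bands at roughly 24–35 kDa, absent with GB125, are clearest.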